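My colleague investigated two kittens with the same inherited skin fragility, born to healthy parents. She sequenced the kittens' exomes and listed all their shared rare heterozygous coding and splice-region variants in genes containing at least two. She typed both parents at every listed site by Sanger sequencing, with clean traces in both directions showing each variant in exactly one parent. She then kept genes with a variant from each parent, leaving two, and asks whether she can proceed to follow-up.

She can proceed. Requiring one variant from each parent is hazardous when the parental genotypes come from a caller that may have overlooked a carrier, as happens near homopolymers and other repeats. An allele shared by the offspring then appears to come from nobody, and its gene disappears. In this case, the parents were typed directly at every candidate site, and each variant has a clear source. No gene was removed for want of a parental call, so the usual inheritance filter is appropriate and there is nothing to rescue.

The work should continue along ordinary lines.

1. Record the parental origin of each variant from the existing traces.

2. Leave out the genes whose listed variants all came from one parent. Those variants are expected to lie on the same copy of the gene in the kittens, so they do not form the pair she is seeking.

3. For the two retained genes, assess each allele's predicted consequence, conservation and frequency in other cats. Both members of a pair must be plausibly damaging. A known role in connective tissue adds weight, but an unfamiliar gene remains eligible.

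4. Use the primers already in hand to confirm the retained variants in both kittens.

5. Genotype any healthy littermates. If the condition is fully penetrant, none should carry both members of the causal pair, although carrying one is expected in some.

6. If either pair includes a suspected splice variant, examine RNA from a tissue that expresses the gene, such as skin.

7. Run the customary separate searches for homozygous variants and deletions, which this analysis does not cover.

Her report can state that the two genes have variants inherited from opposite parents. Showing that either causes the fragile skin will depend on the follow-up, but the filtering does not need to be repeated.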